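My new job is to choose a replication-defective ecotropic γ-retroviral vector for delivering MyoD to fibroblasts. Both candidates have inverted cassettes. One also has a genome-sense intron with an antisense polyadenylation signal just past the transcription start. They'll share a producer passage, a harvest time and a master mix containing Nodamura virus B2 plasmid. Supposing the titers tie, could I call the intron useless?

The shared mix looks fair, but it contains a corrective that only one candidate needs. Such an ingredient can lift the faulty design while burdening the sound one, closing a real gap from both sides.

The plain vector makes double-stranded RNA from opposing transcripts, and B2 partly rescues it. The intron prevents that RNA from forming, and there B2 can depress titer, perhaps by interfering with packaging. A tie could therefore make me discard the better vector.

So I couldn't say that. I'll make the intron version without B2 and keep B2 for the plain one, balancing DNA with empty plasmid across at least three paired preparations. I expect the intron to win, at one to a few million transducing units per mL. If it doesn't, I'll look for competing splice sites flanking the packaging signal.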